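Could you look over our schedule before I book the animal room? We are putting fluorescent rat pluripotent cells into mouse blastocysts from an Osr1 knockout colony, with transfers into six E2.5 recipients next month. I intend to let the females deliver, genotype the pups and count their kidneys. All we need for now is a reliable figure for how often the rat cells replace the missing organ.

Move collection to E13.5, eleven days after transfer. Rat cells generally restore kidneys only when they make up about 30–40% of the tail or more, and such embryos seem unable to survive past E14.5. Newborns could therefore show no rescue even if it occurred.

Genotype each live embryo, measure tail fluorescence by flow cytometry and plot kidney number against the labelled percentage. Use that plot to check the cutoff, which is only approximate, and report rescue among null chimeras on each side. Culture the kidneys if you need later stages.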